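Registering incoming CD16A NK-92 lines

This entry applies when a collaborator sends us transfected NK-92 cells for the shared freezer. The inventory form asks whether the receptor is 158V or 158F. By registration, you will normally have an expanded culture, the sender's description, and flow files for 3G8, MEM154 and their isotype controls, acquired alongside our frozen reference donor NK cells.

Fill in the variant from sequence, never from weak MEM154 staining alone.

1. Record 3G8 positivity as expression only, because both variants bind it.
2. Enter "undetermined" initially. V transfectants can be MEM154-dim, probably because they have far fewer receptors than primary NK cells, so correct donor results do not establish F.
3. Sequence cDNA across residues 48 and 158. Include parental and no-reverse-transcriptase controls to check for endogenous FCGR3A and DNA carryover.
4. Cite MEM154 only if sequenced V and F NK-92 controls, matched for culture and 3G8 signal, separate reproducibly. Otherwise, dimness is uninformative.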